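An air pocket in a thick resin section can show up on a high-voltage gas detector as a hotspot, just as a radioactive grain does, probably through electrical discharge. Timing helps to separate them: a long-lived source counts steadily, whereas a pocket's signal tends to climb and level off.

Bacteria lacking biofilm matrix can likewise fool a camera. When phage burst some of the cells, large aggregates can form and be measured as biofilm, flattering the mutant. A matrix stain or reporter provides an independent test.

In each case two origins give one appearance, and a second property is needed to tell them apart.

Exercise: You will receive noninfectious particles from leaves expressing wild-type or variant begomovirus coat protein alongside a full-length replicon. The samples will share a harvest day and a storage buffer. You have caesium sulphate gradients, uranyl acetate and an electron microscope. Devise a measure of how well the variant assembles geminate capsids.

Solution: A two-lobed outline, like a hotspot or an aggregate, has more than one source. With full-length DNA, a protein that cannot make the geminate interface may still yield many doubles, which are adjacent isometric shells. Counting pairs would overrate it. Density cannot be the second property, because doubles band like wild type.

Use the junction instead. On coded micrographs, accept as geminate only pairs crossed from edge to edge by a straight line. Divide their number by the sum of geminates, doubles and singles, and compare with wild type. If none of n particles qualifies, give 3/n as the approximate 95% upper limit.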